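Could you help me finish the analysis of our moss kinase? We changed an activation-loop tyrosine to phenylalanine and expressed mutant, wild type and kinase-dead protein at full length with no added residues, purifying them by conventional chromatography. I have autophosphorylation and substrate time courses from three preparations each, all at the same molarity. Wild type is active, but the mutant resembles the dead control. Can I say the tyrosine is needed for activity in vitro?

Yes, provided the fitted rates bear out what you see. This kind of conclusion needs extra care when it rests on a fusion protein, because a mutant can look active with one tag and inactive with another while wild type looks fine with both. Your proteins were made with no added residues, so no fusion partner could have influenced them during expression or assay. There is no reason to build tagged versions, and you can proceed with the standard analysis.

1. Fit a slope to the linear portion of each time course, treating the two phosphorylation readouts separately.
2. For every set of preparations, divide the mutant slope minus the kinase-dead slope by the wild-type slope minus the kinase-dead slope.
3. Plot the three values with their mean, and state the smallest activity you could have detected.
4. If both readouts stay near zero, report that the tyrosine is required in vitro under your conditions, as judged by phenylalanine substitution.

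Should you also wish to say that the tyrosine is phosphorylated, you will need to detect that modification directly.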